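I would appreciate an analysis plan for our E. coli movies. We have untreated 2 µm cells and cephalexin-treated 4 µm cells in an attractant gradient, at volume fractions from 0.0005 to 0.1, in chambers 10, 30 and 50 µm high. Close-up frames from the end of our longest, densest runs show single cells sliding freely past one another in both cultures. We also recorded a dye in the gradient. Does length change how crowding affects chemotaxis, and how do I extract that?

The standard approach is to compare the lengths directly at matched volume fraction, and its weakness is that cephalexin can also increase clumping in cells expressing Antigen 43. That matters when crowded cells stick together over the course of a recording. Yours remain separate at the highest density and longest time, so the direct comparison is appropriate and you need no adhesin deletion.

1. Confirm the gradient from your dye images. Determine volume fraction within each imaged region, because chemotaxis moves cells away from their loading distribution.

2. Extract velocity fields and Fourier transform them. Compute E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), where q is wavenumber, ṽ is the transformed velocity and A is image area.

3. Locate the peak q* at high density. The vortex size is π/q*. Subtract the dilute value of E(q*) to obtain the collective amplitude for each sample.

4. Obtain the swimming speed v₀ and motile fraction at every density, since crowding can as much as double the speed. If you use differential dynamic microscopy, take the long cells' speed from the low-q plateau, as higher q gives values that are too low.

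5. Calculate the chemotactic coefficient as population drift divided by the product of motile fraction and v₀². Divide this by the dilute coefficient for the same condition, which removes the advantage long cells already have when alone.

6. Plot the normalized coefficient against volume fraction for each height, then against collective amplitude. If both lengths share a curve in the second plot, that suggests length changes the density dependence through collective flow.

Expect vortex size to depend mainly on chamber height. Long cells may show less collective motion and keep more chemotaxis in your deeper chambers, with little difference in the shallowest. These expectations rest on limited evidence, so use your three heights to check them.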